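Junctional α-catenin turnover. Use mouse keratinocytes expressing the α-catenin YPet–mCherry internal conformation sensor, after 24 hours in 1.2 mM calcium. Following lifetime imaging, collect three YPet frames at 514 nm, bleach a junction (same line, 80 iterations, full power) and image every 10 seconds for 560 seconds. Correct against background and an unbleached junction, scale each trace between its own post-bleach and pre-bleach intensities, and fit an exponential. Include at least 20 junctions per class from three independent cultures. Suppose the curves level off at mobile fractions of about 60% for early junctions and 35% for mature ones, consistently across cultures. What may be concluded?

A larger share of the tagged α-catenin is stably retained at mature junctions. About 65% fails to exchange over the roughly nine-minute observation, compared with about 40% at early junctions.

The curves reach plateaus, imaging losses are corrected, and the difference repeats across cultures. Energy transfer to mCherry does dim YPet, possibly by different amounts in the two classes, so could it mimic a turnover difference? A steady transfer efficiency simply multiplies a junction's signal by a constant, which cancels when the trace is scaled to its own pre-bleach and post-bleach values. To turn 60% into 35%, incoming molecules would have to remain roughly 40% dimmer than those they replaced, specifically at mature junctions. That is far beyond the modest brightness changes expected from a conformational shift in this sensor.

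Record the result as a fall in the exchangeable pool with maturation. The fitted half-times separately describe how quickly that pool exchanges.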